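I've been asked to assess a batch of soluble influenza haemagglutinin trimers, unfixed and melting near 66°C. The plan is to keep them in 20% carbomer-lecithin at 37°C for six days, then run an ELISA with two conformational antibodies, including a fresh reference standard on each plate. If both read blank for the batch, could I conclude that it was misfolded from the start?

A failed plate would be the obvious worry, but the standard would expose that. What bothers me is inferring an initial state from a sample that has had days to change. Whatever decays in the interval looks as though it was never there. Metronidazole residues fade in refrigerated eggs, by an unknown route, and freshly prepared controls reveal nothing about the loss.

My standard likewise skips the wait, so I could condemn a good batch for damage done in the incubator.

I know that this adjuvant can wipe out antibody binding to thermostable, unfixed HIV Env trimers within three days at 37°C, with apex and CD4-binding-site signals going together. Saponin complexes leave about half after a week. For haemagglutinin this is only a suspicion, so I'll test the untreated batch and sample the mixture at 0, 2, 6, 12, 24, 48 and 72 hours, alongside a buffer-only arm and native gels. Good starting binding that collapses only in adjuvant would implicate the formulation.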